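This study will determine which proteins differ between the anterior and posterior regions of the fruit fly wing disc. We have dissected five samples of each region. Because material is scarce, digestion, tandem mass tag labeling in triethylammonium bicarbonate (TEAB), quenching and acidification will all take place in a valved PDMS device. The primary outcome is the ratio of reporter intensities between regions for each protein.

The natural first choice would be the kit's 15-minute hydroxylamine quench. We will avoid it because, once formic acid follows, PDMS channels can darken and become obstructed by bubbles. Instead, three volumes of reaction will receive one volume of 200 mM Tris (pH 8) and be shaken for an hour to allow for slow mixing. We will then double the volume with 10% formic acid. TEAB will stay, since changing the quencher is sufficient. As this incompatibility is only thinly documented, we will first photograph a sample-free run at every stage.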